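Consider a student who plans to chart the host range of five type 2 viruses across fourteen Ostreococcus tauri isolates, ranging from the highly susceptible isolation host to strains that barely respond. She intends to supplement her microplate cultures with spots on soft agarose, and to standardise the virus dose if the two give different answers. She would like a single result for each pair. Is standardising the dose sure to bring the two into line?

No. Standardising the dose is the first thing to try if a higher dose produces lysis in liquid, but it is not a proven cure.

She is right to add the plates. In this alga, weakly susceptible strains can be cleared in soft agarose yet show no lysis in liquid. A liquid-only screen can miss up to about half of the plate positives on those strains, even when the assays agree on the isolation host. Lysis in liquid alone can also occur, though the evidence is thin, and her paired results will let her look for it.

The cause of the gap is unknown. A concentrated spot may deliver a higher effective dose, but semisolid growth might also change susceptibility, or results might vary between runs. The procedure therefore keeps both measurements.

1. Use the same lysates, starter cultures, light and temperature for both assays.
2. Embed cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing at 7 days.
3. Prepare triplicate 200 µl cultures with 10^6 cells per ml and 10^7 virus particles per ml. Follow chlorophyll fluorescence against uninfected controls for 15 days. Read the whole curve, since lysis can be slow or followed by regrowth.
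4. Repeat discordant pairs in both formats with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation. Clearing confined to concentrated spots leaves infection unconfirmed.
5. If a higher dose produces lysis in liquid, try standardising the dose and check whether the results now agree.

Two assays catch positives that either alone misses, although they do not by themselves show which result reflects productive infection. Since host range is her main result, she should test all fourteen isolates both ways and report each assay separately with its dose.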